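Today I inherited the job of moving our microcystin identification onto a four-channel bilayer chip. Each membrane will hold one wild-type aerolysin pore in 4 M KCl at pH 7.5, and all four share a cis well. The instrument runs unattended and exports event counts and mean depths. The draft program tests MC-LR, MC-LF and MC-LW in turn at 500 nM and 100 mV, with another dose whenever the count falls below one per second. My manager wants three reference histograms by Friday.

I should load MC-LR and MC-LF at 50 nM, cap MC-LW at 25 nM, run everything at 160 mV, and remove the automatic dosing. The chip has changed neither the protein nor the salt, so capture will still be efficient and release slow. At 100 mV, the two hydrophobic standards would stay too long to give me enough events.

The dosing rule worries me most. Too much microcystin produces blockades with a second level, and many never clear. The program would see the count fall and add more, spoiling all four channels through their shared well. Exported mean depths would hide the steps from me.

I will save raw current and watch each standard's first run. If a channel steps or stays blocked, I will dilute and confirm its voltage. If it reopens cleanly after single-level events, I will let it run, however slow it seems, until I have over 500 events per congener across at least three pores. These loadings are only lightly established, so I will also try half of each on this chip.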